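A nitrocellulose membrane can light up with RNA that was never attached to protein. I read this in a guide to mapping protein-bound RNA, where the membrane is meant to catch complexes and let loose RNA through. Some products keep both, for unknown reasons. So a material included just for holding things can contribute signal of its own.

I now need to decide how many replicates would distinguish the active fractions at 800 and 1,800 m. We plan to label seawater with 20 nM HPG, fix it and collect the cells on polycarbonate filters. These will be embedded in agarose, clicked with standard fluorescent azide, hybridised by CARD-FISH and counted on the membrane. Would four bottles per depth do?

My plan also passes a label through a holding material, and whatever lingers there will be photographed with the target. Agarose is my membrane and free dye my loose RNA, though I can claim only a shared pattern. Embedding first roughly doubles background, possibly by retaining dye. Faint cells will drop below threshold, so both depths will look too inactive, perhaps unequally. The RNA work can often tolerate its background, but mine decides which cells count. Extra bottles would only repeat the error.

I'll therefore click unembedded wedges for 30 minutes, wash three times, dry, and only then embed and hybridise. I'll use 5–10 µM picolyl azide, since the standard reagent finds only about half as many active cells. Transferring cells to slides coated with 3% gelatine should cut background about threefold. I'll pilot the whole sequence for cell and signal retention, and choose the number of replicates from that pilot's bottle-to-bottle variation.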